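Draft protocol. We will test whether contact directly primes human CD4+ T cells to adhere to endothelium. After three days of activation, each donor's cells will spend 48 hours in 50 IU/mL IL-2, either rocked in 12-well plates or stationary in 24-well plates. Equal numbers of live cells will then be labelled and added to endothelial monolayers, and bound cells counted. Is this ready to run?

Comments. Unequal growth might seem a threat to the counts, but loading equal live numbers deals with that.

The weaker assumption is that separating cells leaves them otherwise equivalent. A state induced earlier may need continuing input, and can fade when the surroundings change. Here both motion and well width change, and adhesion generally increases with activation. Poorer binding by less activated cells could therefore be mistaken for a specific priming role of contact.

Gently agitated CD4+ cells can carry less CD25 and ICAM-1 despite preactivation and IL-2, perhaps because they lose signals exchanged in clusters. The limited evidence does not separate motion from well shape, and other labs report mixed results, so build in a check:

1. Use one plate format, with equal volumes and densities. If rocking needs 12-well plates, add a static 12-well control.
2. Stain CD25 and ICAM-1 at the split and at 48 hours, recording intensity across all live single cells.
3. Calculate log2(rocked/static) per donor and marker, expecting values below zero.
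4. Confirm that clustering falls and viability holds.
5. If the markers decline, attribute binding differences jointly to agitation, contact and activation, until contact has been limited by an independent method.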